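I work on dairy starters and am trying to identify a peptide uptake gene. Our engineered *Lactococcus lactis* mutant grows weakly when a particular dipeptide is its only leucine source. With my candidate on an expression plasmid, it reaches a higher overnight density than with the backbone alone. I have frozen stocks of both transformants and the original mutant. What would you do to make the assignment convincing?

Show that the backbone is harmless before using it as your baseline. A vector can promote lysis by an unnoticed prophage, and an insert that disrupts the responsible region then seems to improve nutrition. Empty pBAD30 behaves this way in *E. coli* GR536, which carries ϕ80. That is a single pairing with an unknown mechanism. Lactococci often carry prophages, but having one does not itself discredit your strain.

1. Put most of your effort into the comparison. Grow the original mutant, both transformants, and a plasmid with an unrelated insert or deleted cloning site. Add an inactive candidate if you can. Poor growth confined to the backbone culture suggests false rescue.

2. Follow the cultures from inoculation, reading about every six minutes. On linear plots, search for plateaus or losses at low density, using an OD600 below 0.25 as a starting guide. Survivors may cover up a collapse by morning.

3. Repeat with plenty of free leucine. If cells still lyse, a lack of leucine is an unlikely cause.

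4. Centrifuge samples taken near any plateau, and spot tenfold dilutions of supernatant on a sensitive lactococcal strain in soft agar. The titre per millilitre is plaques × fold dilution / millilitres spotted. Plate for viable cells alongside, as high titres need not mean poor growth. An absence of plaques may only reflect an unsuitable indicator. Sequencing can confirm a prophage, and a matched receptor mutant, if available, helps identify the phage.

5. If the backbone fails, substitute the inactive-insert or site-deleted plasmid. Should your mutant contain FRT-flanked resistance cassettes, consider excising them with FLP, although the benefit in GR536 may not carry over. Neither change removes a prophage, so check that the replacement follows the plasmid-free curve without an early crash. A backbone that passes everything can stay.

6. Retest the candidate. It should surpass the validated controls specifically when the dipeptide supplies the leucine. Then measure peptide uptake directly to establish transport.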